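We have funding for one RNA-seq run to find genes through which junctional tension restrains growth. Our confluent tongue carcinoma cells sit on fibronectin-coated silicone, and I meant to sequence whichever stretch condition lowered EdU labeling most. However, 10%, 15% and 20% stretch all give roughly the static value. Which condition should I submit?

Repeat the 20% pilot with focal adhesion kinase (FAK) inhibited before choosing samples. Stretch can activate this growth promoter through matrix contacts, concealing junctional restraint.

Give stretched and static chambers PF-573228, initially 10 µM, from two hours before loading until collection, alongside vehicle pairs. Confirm that it prevents stretch-induced FAK phosphorylation. Include control and α-catenin knockdowns, both with the drug. If stretch now lowers EdU labeling and α-catenin loss abolishes that decrease, sequence those inhibited pairs. Results vary between laboratories, so establish this in your line before spending the money.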